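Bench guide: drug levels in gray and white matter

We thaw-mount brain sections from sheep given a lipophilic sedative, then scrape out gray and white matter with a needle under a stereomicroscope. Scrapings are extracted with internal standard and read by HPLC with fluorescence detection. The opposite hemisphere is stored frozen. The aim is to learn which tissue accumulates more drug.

1. Assay conventional gray and white matter homogenates from each sheep's other hemisphere. Thawed scrapings may under-read unequally, even swapping the ranking, and standards added at extraction cannot show this.
2. Calculate scraping concentration / homogenate concentration per animal, and take the geometric mean for each tissue. A pooled factor would leave the bias intact.
3. Divide scraping values by their own tissue's factor before comparing them. Propagate both uncertainties and label scaled values, because the factors are estimates.
4. Withhold any ranking until recovery is known, since repeatable readings can still be biased.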